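Elongated cells, heaped into a late white halo, can be a yeast lawn's visible answer to a killer strain. I note that clear zones, death stains and colony counts can all miss it, since each asks only whether cells died or stopped growing.

My other reading concerns freshwater bacteria. A slightly faulty reference alignment can put a sequence in the wrong genus, and neither resampling nor another tree method objects, because each starts from that alignment. Both stories show unanimity arising from a shared limitation.

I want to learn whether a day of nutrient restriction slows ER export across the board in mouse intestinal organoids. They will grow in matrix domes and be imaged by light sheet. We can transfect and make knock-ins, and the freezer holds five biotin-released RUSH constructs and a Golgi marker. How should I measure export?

The convenient choice, running all five, would vary the subject while keeping the machinery of measurement fixed. Whatever upset that machinery would then pass for a universal finding. Biotin-driven release would be my common alignment, and like the lawn scores, the five curves would ask one question repeatedly. If restriction slows uptake or unhooking, I would report an export defect that isn't there.

I don't know that this happens in organoids. However, starved epithelial cultures can keep a RUSH delay after other assays normalise, so five matching curves won't establish a general defect. I will keep one RUSH construct and add an aggregating FKBP cargo, trying 50 µM SLF ligand in each condition's medium. I will also knock a SNAP-tag into ERGIC-53 to watch new puncta brighten without release, first checking that I can resolve them. Each assay gets fed, 2-hour and 24-hour samples, and a general claim will need slowing in all three assays.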